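A cereal breeder would naturally assume that leaves given an identical laboratory freeze will reveal which varieties survive winter. Yet fluorescence from newly hardened leaves predicts survival poorly, while late-winter leaves do better, possibly because their membranes need natural frosts first.

Yeast engineers meet a similar surprise. The genetic switch ADH2 works strongly in cells raised on ethanol, but weakly in cells that turn to ethanol after exhausting glucose in minimal medium, possibly because protein synthesis is then limited. In both cases, performance depends on how the material arrived at the test.

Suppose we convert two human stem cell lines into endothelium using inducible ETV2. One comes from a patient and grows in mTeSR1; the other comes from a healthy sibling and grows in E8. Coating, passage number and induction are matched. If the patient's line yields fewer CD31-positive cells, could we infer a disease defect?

The induction is shared, like the freeze or the ethanol, but the upbringing differs, and its effects can linger. A handicap from the growth medium could therefore masquerade as disease.

There is a specific reason for suspicion. In the related SOX17/FGF2 conversion, prior growth in albumin-free E8 can give about 90% purity, against roughly 50–65% otherwise. The cause is unknown, the evidence covers one line, and ETV2 may behave differently. Before inferring anything, grow both lines in both media for three passages, induce them together, and see whether the deficit persists when both come from E8.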